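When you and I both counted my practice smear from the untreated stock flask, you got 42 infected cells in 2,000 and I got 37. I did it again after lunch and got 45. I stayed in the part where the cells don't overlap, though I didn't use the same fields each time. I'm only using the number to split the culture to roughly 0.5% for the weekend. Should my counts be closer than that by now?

No, your counts already agree as well as anyone could expect. When you count about 40 infected cells, chance alone gives a standard deviation of roughly the square root of that, or about six. Different fields on the same smear will usually give anything from about 30 to 54, however experienced the counter. Your 37 and 45 sit either side of my 42, and using fresh fields where the cells don't overlap was right.

For the split:

- Call it 2%, since the three counts together give 124 in 6,000, or 2.07%.
- Dilute one in four. For 10 ml at 4% haematocrit, that's 2.5 ml of well-mixed culture, 0.3 ml of packed red cells and 7.2 ml of warm medium. If your blood stock is at 50%, use 0.6 ml of it and 6.9 ml of medium.
- Check the stages. If it's mostly schizonts and won't be fed until Monday, aim nearer 0.2%, because it will reinvade twice by then.

Any of the three counts would have put you between 0.46% and 0.56% after a one in four split, so there's no need to count again.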